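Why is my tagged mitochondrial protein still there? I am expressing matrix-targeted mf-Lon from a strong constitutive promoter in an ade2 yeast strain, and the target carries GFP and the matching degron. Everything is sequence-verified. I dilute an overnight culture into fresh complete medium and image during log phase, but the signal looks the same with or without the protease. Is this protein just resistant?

Calling it resistant could mean discarding a working strain. In ade2 cells, even constitutively expressed mf-Lon causes little or no loss until adenine becomes limiting and growth slows. Diluting back resupplies adenine.

Instead, grow a fresh colony in synthetic glucose medium with 19 mg/L adenine for 16–18 hours at 30°C, then image directly beside matched protease-free and degron-free controls. Don't suppress the reddening with extra adenine, because 50 mg/L blocks degradation. The evidence comes mostly from W303 reporters, so include a tagged GFP reporter in your own background.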